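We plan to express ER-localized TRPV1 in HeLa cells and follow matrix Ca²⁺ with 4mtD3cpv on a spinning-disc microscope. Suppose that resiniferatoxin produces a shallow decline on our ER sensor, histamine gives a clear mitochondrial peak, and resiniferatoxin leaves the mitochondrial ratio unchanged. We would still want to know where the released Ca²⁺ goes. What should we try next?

You would have a readout that answers to a big input and is silent for a little one. That pattern can arise whenever a change shifts too few probe molecules into the bound state, so it cannot yet establish absence.

Histamine releases Ca²⁺ in a burst, while your shallow leak might only nudge the matrix. Looking elsewhere now could mean discarding the right destination. In H9c2 cells, 4mtD3cpv likewise reports ATP but misses TRPV1 release, probably for lack of sensitivity near rest. Whether HeLa cells behave that way needs testing.

Repeat with mito-R-GECO1, which reveals that H9c2 response. Titrate resiniferatoxin as high as 10 µM against your ER sensor, and take matrix frames every 5 seconds from before addition. Concentrate on the first minutes, as the H9c2 response reverses by 30 minutes. If transfer was hidden, you should see an early increase over vehicle that a parallel matrix pH recording cannot explain.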